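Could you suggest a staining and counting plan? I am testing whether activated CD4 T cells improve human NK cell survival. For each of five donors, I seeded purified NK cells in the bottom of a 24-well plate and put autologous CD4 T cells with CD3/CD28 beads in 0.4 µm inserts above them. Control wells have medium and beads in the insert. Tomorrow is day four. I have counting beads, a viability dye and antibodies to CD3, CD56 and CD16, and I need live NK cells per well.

Use the conventional CD3−CD56+ gate.

That gate becomes unreliable when NK cells are cultured in direct contact with activated CD4 T cells. They can then pick up surface CD3 and stain dimly for CD4, so strict exclusion discards real NK cells, probably including those that received help. Such cultures call for a dye applied before mixing, or for positive NK markers. Your T cells sit behind a 0.4 µm membrane, which keeps the two populations from touching, so you need neither a tracking dye nor a wider gate.

1. Lift out each insert without spilling it, and keep a few of its T cells as a CD3-positive staining control.
2. Resuspend and collect the lower well, rinse it with PBS containing EDTA, and pool the rinse with the sample. Harvest every well identically, since uneven recovery would look like a survival difference.
3. Stain for viability, then for CD3, CD56 and CD16. Prepare single-stain compensation controls and fluorescence-minus-one controls.
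4. After the final wash, add a known number of well-mixed counting beads to each tube.
5. Gate lymphocytes, singlets and live cells, then select CD3−CD56+ events. Set the CD3 boundary with your usual controls and apply it to both conditions. Use CD16 to describe subsets, since requiring it would lose some NK cells.
6. Calculate NK cells per well as (NK events/bead events) × beads added, dividing by the fraction of the well stained if you used only part.
7. Divide the count under T cells by the control count for each donor, and analyse the conditions as pairs.

Exclude any CD3-bright cells as usual. They are most likely T cells left over from purification or spilled from an insert. Your comparison will show the effect of soluble factors on NK numbers, which reflects both survival and any division.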